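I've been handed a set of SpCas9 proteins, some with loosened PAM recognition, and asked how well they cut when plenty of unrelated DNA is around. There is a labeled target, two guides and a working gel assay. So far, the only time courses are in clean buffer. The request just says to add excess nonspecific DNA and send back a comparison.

My first question is which DNA. I can't let plasmid stand for sheared genomic DNA just because the micrograms agree. Around 0.6 mg/mL, the genomic material could silence the relaxed proteins and leave me nothing to rank. I'll pilot both kinds independently at zero, 0.01, 0.05, 0.2 and 0.6 mg/mL. I need the low end because even a little plasmid can slow relaxed variants about tenfold.

Wild-type could fool me differently, with similar fast rates in both backgrounds but far less product in the genomic one. So I'll keep everything as a fraction of total target, fit up to two exponentials, and send back plateau heights with the rates.

At the bench, I'll first get active fractions from equimolar endpoints. Then I'll premix the DNAs, start with enzyme, and sample from seconds out to two hours. A flat line means I record a limit and lower the dose.

The second guide and a gel shift with inactive Cas9 will help test whether enzyme is being sequestered. I won't claim any of this predicts behavior in chromatin.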